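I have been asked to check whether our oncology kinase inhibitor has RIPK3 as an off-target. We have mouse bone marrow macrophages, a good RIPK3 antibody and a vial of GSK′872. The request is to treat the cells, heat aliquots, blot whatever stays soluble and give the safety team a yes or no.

I need to order recombinant mouse RIPK3 kinase domain first. GSK′872 binds and inhibits the purified protein, yet endogenous RIPK3 in treated mouse or human cells melts just as it does with vehicle. That evidence covers few cell types, but I cannot count on macrophages providing a working control.

I will measure SYPRO Orange melting and ADP production with the purified domain, running GSK′872 alongside our compound. If the reference stabilizes and inhibits while ours does neither, I can report that kinase-domain binding is unlikely. An unchanged blot would not justify that answer.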